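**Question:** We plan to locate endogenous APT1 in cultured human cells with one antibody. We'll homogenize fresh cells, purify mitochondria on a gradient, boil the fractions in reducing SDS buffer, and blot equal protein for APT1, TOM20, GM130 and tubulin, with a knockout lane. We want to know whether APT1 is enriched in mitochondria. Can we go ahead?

**Best answer:** Everything rests on one binding site, and covered sites make proteins look scarce. That probably explains why immunofluorescence can miss endogenous APT1 until fixed cells get 30 minutes in 5% SDS with Tris-EDTA, pH 9.0, and five at 95°C.

But that sort of concealment needs folds, partners or crosslinks. Your samples are never fixed, and boiling in SDS unfolds the protein and removes its partners.

So go ahead unchanged. Expect mitochondrial enrichment, as the well-known Golgi and plasma membrane pattern seems to be caused by fluorescent tags. Results vary between labs, so check your planned blot for APT1 rising with TOM20 while GM130 and tubulin fall.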